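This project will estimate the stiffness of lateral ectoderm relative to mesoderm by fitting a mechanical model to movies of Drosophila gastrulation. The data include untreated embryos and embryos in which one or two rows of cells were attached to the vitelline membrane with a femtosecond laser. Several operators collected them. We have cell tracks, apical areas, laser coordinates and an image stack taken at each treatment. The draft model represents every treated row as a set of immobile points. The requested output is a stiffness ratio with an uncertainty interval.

**Rationale.** The ratio depends on correct boundary conditions, so we will first establish how long each row held. Rows made at the epithelium–membrane interface should persist throughout mesoderm invagination. Rows made just 2–5 μm below the tissue surface should resist, detach and then move more normally. If the model keeps a detached row immobile, the fit will distort stiffness to explain motion that was really caused by release.

**Step 1. Recover focal depth.** We will overlay the laser coordinates on each treatment stack and classify rows as at the interface, below it or uncertain. We will examine the whole row, because the surface curves.

**Step 2. Check movie coverage.** Time zero will be 20% loss of ventral apical area. The main lateral displacement, roughly 35 μm, normally starts about six minutes later. Movies ending before then cannot demonstrate lasting attachment and will not enter the fit.

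**Step 3. Observe release.** For every row, we will read a crossing kymograph through all of invagination and record when ventral movement resumes. Left and right sides will be scored independently. Interface rows will also be checked, since tissue can tear away. We will not calculate release times from depth, because the relationship is known only from practical experience.

**Step 4. Set the constraints.** Each row will be immobile only up to its observed release and free thereafter. Where tissue tears, the analysis will end. Invagination following release of either side will not count as invagination under bilateral restraint.

**Step 5. Fit the ratio.** We will fit the tracks with these constraints and obtain an interval by resampling whole embryos. As a check, we will refit using only frames preceding any release.

**Step 6. Replace missing data.** If too few rows held, we will prepare more embryos, first correcting the focus to the apical surface immediately against the membrane.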